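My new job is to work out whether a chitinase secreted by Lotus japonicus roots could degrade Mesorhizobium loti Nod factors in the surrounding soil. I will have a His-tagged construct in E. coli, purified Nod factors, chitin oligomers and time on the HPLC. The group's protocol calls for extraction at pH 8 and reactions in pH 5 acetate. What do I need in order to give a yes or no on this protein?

A yes would be easy to defend, but a no would take more work. Under this protocol, Medicago's MtCHIT5b can digest chitin oligomers and appear to leave Nod factors alone, although it does cleave them. My hunches would be the acid, some damage during purification, or a sluggish enzyme making too little to see. I should be ready for the Lotus protein to do likewise.

The essential thing is to take one pellet through two purifications and test both at two pH values. Half gets the group's protocol. For the rest, the recipe that works for MtCHIT5b is my first bet.

Per 400 mL of culture, I'll sonicate on ice in 8 mL of 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5, with 1 mg/mL lysozyme. The extract goes onto 0.2 mL of nickel resin, followed by a 16 mL wash at 20 mM imidazole and a 0.3 mL elution at 600 mM, adjusted to pH 7.5. Straight away I'll add one eluate volume of glycerol and 0.47 eluate volumes of 500 mM sodium acetate, pH 4.0, bringing it to pH 7.0. I'll use it fresh until I know it keeps.

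Each 100 µL reaction gets 0.25 µg/mL enzyme, 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA, in either pH 5 acetate or 25 mM potassium phosphate, pH 7.0. Empty-vector and oligomer controls run alongside. After 12 hours at 37 °C, I'll extract with n-butanol, dry, take up in 1.2 µL DMSO and run C18 HPLC in 35% acetonitrile with 40 mm-free aqueous ammonium acetate at a final 40 mM. New peaks go for mass spectrometry.

My substrate might truly resist cleavage, so before saying no I'll try more enzyme, other Nod factors and MtNFH1 as a known positive. I'll change our protocol only if the comparison shows that it misses cleavage.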